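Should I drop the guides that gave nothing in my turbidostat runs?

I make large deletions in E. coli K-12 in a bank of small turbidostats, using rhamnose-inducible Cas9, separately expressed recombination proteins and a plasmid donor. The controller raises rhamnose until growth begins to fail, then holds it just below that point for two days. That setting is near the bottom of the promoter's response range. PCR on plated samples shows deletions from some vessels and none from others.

Growth under constant induction measures how much Cas9 cells can bear indefinitely, and they can survive much more briefly. Your controller may therefore be leaving weak guides short of Cas9. Before dropping them, take uninduced cells and give them about five times the growth-arresting rhamnose concentration for one normal doubling time, provided the Cas9-free parent tolerates it. Then wash, plate without rhamnose and screen again. The benefit is not firmly established, so compare survival and confirmed deletions at a few pulse doses against your present setting.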